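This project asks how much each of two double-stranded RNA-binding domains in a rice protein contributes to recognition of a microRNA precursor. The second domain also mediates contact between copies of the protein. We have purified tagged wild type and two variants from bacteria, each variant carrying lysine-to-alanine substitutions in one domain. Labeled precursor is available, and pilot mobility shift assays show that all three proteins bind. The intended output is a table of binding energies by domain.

Determine the size of every variant's complex across protein concentrations before assigning energy to either domain. A disabled domain can change assembly, so a weaker mutant may form a larger complex while still giving one band. Its Kd ratio would then mix lost RNA contacts with altered protein association. Domains left without RNA may bind each other, but that mechanism is unproven.

1. We will titrate each protein from subnanomolar to micromolar concentrations against trace precursor. Variants will run side by side, with low and high wild-type concentrations marking its complexes. A slower mutant band will raise suspicion, although charge or shape could explain it.

2. The deciding measurement will be gel filtration at three or more protein concentrations spanning each binding transition, with immunoblots to locate the protein. A stationary peak will support a defined complex, while increasing mass will suggest multimerization.

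3. We will run precursor alone, because RNA can elute like a heavier protein, and protein alone, to learn whether assembly requires RNA. Subunit counts will be treated as approximate, with light scattering used for ambiguous cases.

4. We will challenge preformed complexes with increasing unlabeled precursor. Conversion to a faster complex will suggest that extra protein is moving onto the added RNA. Direct release of free probe will be inconclusive, since both a 1:1 complex and a stable oligomer can behave that way.

5. Where stoichiometries match, we will tabulate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. Elsewhere, we will list apparent Kd values beside sizes and cross-check with isolated domains or deletions verified to be monomeric. We will apply no correction factor, because multimers could strengthen binding through avidity or weaken it by sequestering protein.

Related proteins can differ in this behavior, and preparation and buffer may matter, so conclusions will apply to these constructs under our conditions.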